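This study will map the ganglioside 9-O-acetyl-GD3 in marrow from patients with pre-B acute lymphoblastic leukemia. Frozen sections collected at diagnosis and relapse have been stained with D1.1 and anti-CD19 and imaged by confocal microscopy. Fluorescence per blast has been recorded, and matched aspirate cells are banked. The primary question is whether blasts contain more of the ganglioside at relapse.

Antibodies against 9-O-acetyl-GD3 also recognize proteins, so tissue fluorescence cannot be assigned solely to ganglioside. We will report it as D1.1 reactivity. Matched blast lysates will be immunoblotted, because protein-bound O-acetyl sialic acid remains detectable after transfer. We anticipate many bands, including approximately 75 and 100 kDa species, although patients may vary. The latter's provisional identity as sialylated nucleolin will be tested by immunoprecipitation and D1.1 blotting. We will conclude that the ganglioside increases only if mass spectrometry of blast lipids, prepared without alkali, confirms it.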